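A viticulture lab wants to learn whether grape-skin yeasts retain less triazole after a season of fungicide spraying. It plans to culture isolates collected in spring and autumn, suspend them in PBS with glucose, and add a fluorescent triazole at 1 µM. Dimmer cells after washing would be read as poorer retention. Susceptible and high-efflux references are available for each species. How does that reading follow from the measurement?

First establish loading for each species. Give growing susceptible and high-efflux references 1 µM probe in PBS, PBS with 2% glucose, and YPAD, and image after two hours at fixed settings beside unstained cells.

Signal above background reflects the amount loaded multiplied by the fraction retained, so darkness cannot measure retention if little loads. Susceptible *Candida albicans* stays dark with 1 µM coumarin-azole in either buffer but labels in YPAD, I suspect because accumulation needs growth. Vineyard yeasts might differ.

Compare seasons in whichever medium labels the susceptible reference and separates the pair, preferably YPAD, and include that reference in every run.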